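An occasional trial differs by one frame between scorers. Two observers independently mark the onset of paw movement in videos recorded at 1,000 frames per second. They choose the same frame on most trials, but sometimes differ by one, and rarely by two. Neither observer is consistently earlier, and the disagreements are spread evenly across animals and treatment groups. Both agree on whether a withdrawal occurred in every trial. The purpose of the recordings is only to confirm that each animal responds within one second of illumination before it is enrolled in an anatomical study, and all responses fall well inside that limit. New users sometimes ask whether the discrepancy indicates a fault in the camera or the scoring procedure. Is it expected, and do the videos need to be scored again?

Yes, this is expected, and the videos don't need to be scored again. At 1,000 frames per second, one or two frames is one or two milliseconds. A paw starts moving gradually, so the first displacement can be barely visible, and two careful observers will sometimes choose neighboring frames.

Nothing here suggests a fault in the camera or the procedure. Neither observer is consistently earlier, the disagreements don't cluster by animal or treatment, and both agree on every withdrawal. Since all responses fall well inside the one-second limit, using either observer's scores would enroll exactly the same animals.

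Keep both sets of scores and carry on with enrollment. For new users, you could add this to the protocol: "Onset scores may differ by one or two frames (1 to 2 ms) between observers. This is normal and does not require rescoring."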